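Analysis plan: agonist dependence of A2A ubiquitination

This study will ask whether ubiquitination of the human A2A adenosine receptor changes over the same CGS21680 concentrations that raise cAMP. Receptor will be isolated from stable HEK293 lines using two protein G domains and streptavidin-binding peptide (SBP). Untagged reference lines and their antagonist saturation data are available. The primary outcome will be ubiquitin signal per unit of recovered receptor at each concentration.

The primary analysis will use only N-terminal fusions, ordered as protein G domains, TEV site, SBP and complete receptor. This placement retains wild-type cAMP signalling even though the N-terminus is short and lacks a signal peptide. The long tail will remain free, because attaching the cassette there lowers agonist potency by a factor of about twenty and would distort the concentration axis.

Antagonist affinity is insensitive to that defect, so a normal Kd alone will not qualify a line. Three independent clones will be compared with reference lines of similar Bmax to control for spare receptors. We will fit full cAMP curves and compute R = EC50(tagged)/EC50(untagged). Lines will qualify if R differs from one by no more than ordinary clonal variation and their maxima are comparable. A response to one saturating dose will not suffice.

Untransfected cells will define purification background. Surface expression will be reported because eluates also contain immature intracellular receptor. Evidence for this design covers binding and cAMP in this system, so ubiquitination findings will remain provisional until checked with untagged receptor.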